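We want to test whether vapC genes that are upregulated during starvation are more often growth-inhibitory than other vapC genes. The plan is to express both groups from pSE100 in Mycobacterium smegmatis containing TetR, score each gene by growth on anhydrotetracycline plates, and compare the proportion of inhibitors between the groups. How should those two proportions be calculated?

Start from what generates a positive score. In a group of N genes, let A inhibit on induction, and let B more inhibit only when transformed into cells without TetR. The plates yield A/N, whereas the detectable proportion is (A + B)/N.

B cannot be assumed to be zero. Rv3320c belongs to that class, showing no inhibition on induction despite at least a thousandfold loss of transformants without repressor. If B/N differs between your groups, the comparison is distorted, and the induction plates contain no information about it.

To obtain B, transform every plasmid into TetR-free cells, with a matched amount of empty vector, and compute:

R = construct colonies per microgram ÷ vector colonies per microgram.

Inhibitors give R of roughly 0.001 or below, while other inserts can reach 0.1. Faulty DNA also lowers R, so require a normal yield from the same preparation in uninduced TetR cells.

Treat the remaining N − A − B genes as negative at the expression achieved, and compare the starvation groups using (A + B)/N.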